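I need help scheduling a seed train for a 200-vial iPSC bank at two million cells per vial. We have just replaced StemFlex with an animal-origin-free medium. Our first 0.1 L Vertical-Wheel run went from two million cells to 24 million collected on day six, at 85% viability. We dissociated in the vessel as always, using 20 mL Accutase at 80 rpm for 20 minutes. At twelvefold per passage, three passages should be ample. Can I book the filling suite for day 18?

Hold the booking until you know whether 24 million is what grew or merely what survived collection. In a new medium, your harvest can destroy half the cells or more and still read 85% viable, because disintegrated cells are never scored. Cultures affected in this way can also slow in the second passage and nearly stall in the third, which would wreck your projection.

First, seed an expendable vessel in the new medium alongside StemFlex controls.

Second, obtain a pre-harvest count, which is the essential missing number. On day six, keep all aggregates suspended at about 40–60 rpm, draw 3 mL, and record what volume remains. Pellet the aliquot and incubate it in 1 mL Accutase at 37°C for 20 minutes. Flick it every five minutes and pipette it apart only when time is up. Average three counts and divide by three to undo the concentration.

Third, run your stirred harvest and watch it. Even turbidity is reassuring, whereas stringy material, residual aggregates or clear liquid suggest trouble.

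Fourth, calculate percent recovery as 100 × (harvest concentration × resuspension volume) / (pre-harvest concentration × remaining volume). Take the acceptance limit from replicate StemFlex harvests, and pursue any shortfall even if you have enough cells to continue.

Fifth, if the tube yields far more per milliliter of culture, address agitation first. Enzyme time was identical, so a shorter digest alone may achieve little. Compare reduced speed, gentle external dissociation, and a range of Pluronic concentrations during growth. The shear explanation and these remedies are unconfirmed, so bank in StemFlex unless one works. Adaptation or more feeding might also change how the new medium performs.

Finally, carry the chosen process through at least three vessel-to-vessel passages. Recovery, fold expansion and morphology should stay stable, and log cumulative expansion against time should be straight. Use the recovered viable yield from those passages to schedule your 400 million cells.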